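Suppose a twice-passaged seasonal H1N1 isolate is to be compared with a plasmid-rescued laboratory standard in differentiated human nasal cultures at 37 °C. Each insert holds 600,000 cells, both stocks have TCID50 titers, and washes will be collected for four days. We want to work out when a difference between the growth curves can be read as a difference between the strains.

Start with the inoculum. At multiplicity m, an insert receives 600,000 × m TCID50. It also receives whatever titration misses, in an amount proportional to m and particular to that stock. Matching infectious doses therefore does not match inocula.

Lowering m from 0.1 to 0.001 cuts this uncounted input a hundredfold, while intact virus can still spread over successive cycles. A passaged isolate can indeed lag at 0.1 and 0.01 yet equal a rescued virus at 0.001. The best candidate for the cause is defective interfering particles, perhaps sharing cells with intact virus more often at larger m.

It follows that m must vary. Give triplicate inserts 600, 6,000 or 60,000 TCID50 of each virus, and superimpose each virus's curves to detect flattening.

A genetic effect might also vary with m, so next hold sequence constant and vary the preparation. Run an independent, sequence-matched stock beside yours, in triplicate, at 0.001 and any dose showing a deficit.

Read the strain comparison at 0.001, and if your stock trails its match only above that, stay there or replace it.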